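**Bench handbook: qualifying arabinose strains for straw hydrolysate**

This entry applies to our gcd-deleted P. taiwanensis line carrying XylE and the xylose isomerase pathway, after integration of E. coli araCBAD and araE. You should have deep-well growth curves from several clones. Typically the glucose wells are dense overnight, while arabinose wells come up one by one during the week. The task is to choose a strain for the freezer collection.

Staggered curves like these can arise when the construct inhibits growth and spontaneous mutants take over each well at different times. Here araE is the first suspect, because even one copy under native control can be harmful. Banking the fastest well may therefore preserve an unidentified mutant.

1. Build an araCBAD-only version in the unevolved parent, keeping the divergent promoter region. This matters most, because existing uptake can support good growth without araE.
2. Follow both versions on arabinose and glucose for up to a week. Glucose alone hides the defect, and mixed results among labs make a local comparison necessary.
3. Record lag separately from the slope of ln(OD) against time, since a respectable slope can conceal a long wait.
4. Purify, retest and sequence isolates from independent late wells. Repeated stops or frameshifts identify the gene that cells benefit from losing.
5. Bank the rebuild once its lag and rate match those isolates, because that shows the omission explains the recovery.
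6. Try weak, graded transporter expression only if the minimal cassette fails, as dilute sugar may require extra uptake.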